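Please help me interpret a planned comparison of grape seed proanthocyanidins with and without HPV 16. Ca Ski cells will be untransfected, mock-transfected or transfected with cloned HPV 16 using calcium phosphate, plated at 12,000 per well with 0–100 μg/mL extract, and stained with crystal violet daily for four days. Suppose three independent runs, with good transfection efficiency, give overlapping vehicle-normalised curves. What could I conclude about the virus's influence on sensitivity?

Ca Ski cells already carry HPV 16, with several hundred integrated copies per cell, and they express the viral oncoproteins E6 and E7. Your untransfected and mock-transfected cells are therefore HPV-positive too. The experiment compares cells that have the virus's genes with cells given additional copies.

That changes what overlapping curves mean. E6 and E7 are already suppressing p53 and Rb function in every group, so any influence they have on sensitivity to the extract may be fully present before transfection. You could get the same overlap whether HPV 16 has a large effect or none. Good transfection efficiency shows that DNA entered the cells, but does not show that viral protein activity rose, and three runs improve precision without supplying the missing virus-free comparison.

You could conclude that introducing extra HPV 16 DNA did not detectably change the response of Ca Ski cells to 0–100 μg/mL extract over four days, as measured by adherent cell mass. The mock group would also indicate that the calcium phosphate procedure did not noticeably shift sensitivity. You could not conclude that sensitivity is independent of HPV 16.

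To test that, introduce HPV 16 or its E6 and E7 genes into an HPV-negative background and compare with an empty vector, confirming expression. C-33 A is a convenient cervical line, although its p53 and Rb are already defective, so matched keratinocytes with and without E6/E7 would better test effects through those pathways. A complementary approach is to knock down E6/E7 in Ca Ski alongside a non-targeting control. Knockdown itself slows growth, so normalise each condition to its own vehicle and use starting cell measurements to correct for growth rate. A reproducible shift in the dose response between those matched pairs would be evidence that the viral genes influence sensitivity.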